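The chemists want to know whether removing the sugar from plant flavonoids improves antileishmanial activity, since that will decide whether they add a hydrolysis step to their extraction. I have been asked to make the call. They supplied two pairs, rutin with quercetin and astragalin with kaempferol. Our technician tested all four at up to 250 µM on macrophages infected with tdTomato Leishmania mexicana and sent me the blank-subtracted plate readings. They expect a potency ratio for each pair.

Each ratio needs two sound IC50s, and removing the sugar may change the measurement itself. Quercetin and kaempferol are flavonol aglycones, a class that can light up macrophages in the red channel at tens of micromolar. Washing and the technician's subtraction may not have dealt with that. I could mistake the light for parasites, underrate only the aglycones and wrongly advise against hydrolysis. Glycosides like these may escape the problem, but the evidence is slight and the mechanism unconfirmed, so I will test all four.

First I will pick an endpoint from an untreated time course, aiming for 48 hours of treatment but watching for signal loss after day two of infection. Then I will run new plates and chamber slides from the same infection, with vehicle and miltefosine on both.

The slides matter most. After fixation and Giemsa staining, I will count amastigotes under oil in 200–500 macrophages per culture. My index is the percentage infected times the mean number per infected cell. Inhibition is 100 × (1 − treated index/vehicle index), and nonlinear regression gives each IC50.

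The plates will include uninfected macrophages, dosed at every level and washed. I will set aside concentrations where these exceed the vehicle scatter, or where infected wells get brighter as dose increases. Elsewhere I can use background-corrected values in 100 × (1 − treated signal/vehicle signal), fitting only when the retained doses fall on both sides of 50%. Failing that, I will just tabulate them. I won't believe any correction from matched cell blanks until it agrees with the slides. Miltefosine should match across methods, though that only tells me the reporter works.

For each pair, I will divide the glycoside's counted IC50 by the aglycone's. A ratio clearly above 1 favors hydrolysis. Before recommending it, I will measure macrophage CC50 over the same exposure, because if CC50/IC50 is about 1 or less, the apparent gain may be harm to the host.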